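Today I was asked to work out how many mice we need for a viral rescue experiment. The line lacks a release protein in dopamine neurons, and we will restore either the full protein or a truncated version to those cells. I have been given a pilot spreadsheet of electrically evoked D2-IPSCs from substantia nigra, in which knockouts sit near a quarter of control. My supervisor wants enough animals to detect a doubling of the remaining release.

Most people would double the knockout mean and feed that difference into a power calculator. But what would the virus actually double? The electrode recruits norepinephrine axons as well, and their share of the D2 current is unaffected by either deletion or rescue. Though slight in controls, it might be half the knockout signal. Doubling the other half would then raise the total by only 50%. At equal variance, half the effect requires about four times the mice.

Support for that share is sparse, so I need a fresh pilot in knockouts and controls. Stimulating every minute, I'll average three peaks at baseline, three after eight minutes in 1 µM UK14,304 to quiet those axons through α2 receptors, and three after eight minutes in 1 µM idazoxan. If the current doesn't come back, I can't exclude rundown.

I'll take the effect size and variance from per-mouse amplitudes in UK14,304, and record both rescue groups the same way, expressing each relative to drug-treated controls. I'll define our target as doubled resistant current, since release may not translate linearly.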